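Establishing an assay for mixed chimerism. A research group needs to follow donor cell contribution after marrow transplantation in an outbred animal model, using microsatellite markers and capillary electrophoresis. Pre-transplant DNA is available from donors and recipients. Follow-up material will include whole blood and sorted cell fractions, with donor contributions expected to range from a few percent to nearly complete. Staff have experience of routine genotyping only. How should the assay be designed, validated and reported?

Use a small panel of markers chosen for each donor and recipient pair, quantify by peak area, and validate with known mixtures. Screen the pre-transplant DNA at 12 to 20 loci, preferably tetranucleotide repeats because they stutter less, and select at least three per pair. Ideally each animal has a unique allele, close in size to the other's but clear of stutter positions. Littermates may need more screening.

Start with 5 to 10 ng of DNA and 26 to 28 cycles. The main adjustment for genotyping staff is that a callable peak isn't necessarily quantitative: saturation inflates the minor contribution, and low input makes it erratic. One nanogram represents only about 150 mammalian cells, so 2% is three cells. Aim to sort at least 10,000 cells per fraction, and record purity.

At each locus, divide donor-specific area by the sum of donor-specific and recipient-specific areas. For two heterozygotes sharing one allele, omit the shared peak. Other shared patterns need their own formulas, so use a locked spreadsheet. Average across loci, investigating any more than about five percentage points from the rest.

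Validate with 0, 1, 2, 5, 10, 25, 50, 75, 90, 95, 98, 99 and 100% donor mixtures, in triplicate on three days, repeating the extremes at the lowest expected input. Establish background from unmixed samples, the detection limit from about 20 low-level replicates with 95% detected, and the quantification limit where the minor component's CV is 20% or better. Expect limits around 1 to 5%. Include both pre-transplant samples, a low-level mixture and a blank in each run, and aliquot the irreplaceable recipient DNA early.

Report percent donor for each fraction, with the number of loci, their spread, sort purity, detection limit and previous results. Write "recipient not detected, limit 2%", for example, rather than "100% donor". If the study later needs measurements below 1%, move to digital PCR on informative SNPs or indels.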